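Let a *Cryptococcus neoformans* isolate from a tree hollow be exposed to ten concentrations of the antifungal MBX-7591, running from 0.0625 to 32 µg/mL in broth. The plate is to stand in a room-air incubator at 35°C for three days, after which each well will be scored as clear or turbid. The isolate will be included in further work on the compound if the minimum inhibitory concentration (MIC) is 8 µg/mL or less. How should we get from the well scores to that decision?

Begin with what produces a score. A well stays clear when the drug prevents visible growth under the conditions in that well, including the gas above it. Write the result as MIC(atmosphere).

The proposed plate measures MIC(air). Rejecting the compound on that basis assumes that MIC(CO2) is no lower. For MBX-7591 against *Aspergillus fumigatus* the assumption holds, with about 2 µg/mL either way. For *C. neoformans* in broth it fails: the compound has a similar potency in host-like 5% CO2 but little effect in air. Repeating the air plate cannot supply the missing value, so we must measure both while holding everything else constant.

1. Make the dilution series twice in RPMI 1640 with 165 mM MOPS at pH 7, keeping the compound dissolved. Add no fatty acids, because oleic acid opposes the drug.
2. Give each plate drug-free and medium-only wells, so that it has its own references for growth and sterility.
3. Seed both from one suspension to 1,000 cells/mL in 200 µL per well, and fit gas-permeable membranes.
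4. Hold one in air and one in 5% CO2 at 35°C for 72 hours.
5. Inspect the controls. Weak growth or drifting pH confounds the comparison and calls for a repeat with another isolate or pH-matched medium.
6. Take the lowest concentration without visible growth on each plate, and calculate R = MIC(air) / MIC(CO2).

One dilution step is ordinary assay scatter, so agreement within twofold means air suffices for this isolate. A reproducible R of at least 4 counts as a real shift. If the air plate never clears, record its MIC as greater than 32 µg/mL and R as a lower bound.

The ratio tells us neither why the shift happens nor which value predicts successful therapy, and both points remain unresolved. Report the two MICs, and include the isolate if either is 8 µg/mL or less.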